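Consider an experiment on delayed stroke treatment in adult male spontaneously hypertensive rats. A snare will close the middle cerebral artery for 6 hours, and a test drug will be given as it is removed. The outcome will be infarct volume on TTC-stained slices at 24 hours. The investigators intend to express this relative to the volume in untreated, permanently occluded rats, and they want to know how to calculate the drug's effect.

The snare comes off at 6 hours, beyond the 2 to 4 hours over which release roughly matches permanent occlusion. Treated rats therefore differ from the reference in two ways that matter.

Let P be the mean permanent volume, r the factor due to reopening, and d the factor due to the drug. Reopened vehicle rats give V = P × r, and treated rats give T = P × r × d.

The proposed ratio is T/P = r × d. Reading it as d assumes that r = 1, but r can be about 1.5 in this model. An inert drug would then seem to add half again to the injury. Dividing by V instead cancels r, leaving T/V = d.

Because results vary among laboratories, measure your own r as V/P. Randomize all three groups, give the permanent group a sham release, confirm reflow in the others, and read the slices blind. An r above 1 describes the 24-hour lesion only, so a claim of extra tissue loss needs an endpoint at 7 days or later. Report T/V as the drug's effect.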